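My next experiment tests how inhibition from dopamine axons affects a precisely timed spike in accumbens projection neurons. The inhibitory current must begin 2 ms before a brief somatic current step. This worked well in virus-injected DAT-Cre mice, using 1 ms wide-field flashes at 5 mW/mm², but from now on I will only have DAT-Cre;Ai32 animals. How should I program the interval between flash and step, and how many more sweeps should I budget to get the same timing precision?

A response can arrive later on every sweep and be just as repeatable, because a constant delay contributes nothing to a standard deviation. That is what to expect from Ai32 under your light. Its axons presumably hold less ChR2 and reach threshold later, but a strong flash still recruits many of them reliably. Plan on a longer flash-to-step interval and the same number of sweeps.

The tempting alternative is to assume that jitter doubles. Since the sweeps needed for a given timing precision scale with variance, you would collect four times as many for little reason. Extra sweeps also cannot repair an interval that is consistently wrong.

1. Record Ai32 pilot cells in voltage clamp with your existing flash, delivered every 30 seconds. Match the old temperature and blockers.
2. Measure latency from flash onset to current onset in each individual sweep. An averaged trace cannot give you the jitter.
3. Inspect latency across the recording for drift. The currents may shrink within minutes while their onset stays put, so track amplitude separately.
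4. Calculate each cell's mean latency and standard deviation. Compare each measure with your viral data using a Mann–Whitney test and a confidence interval.
5. Program the step at flash onset + mean Ai32 latency + 2 ms. Do not use a latency pooled across both routes. Where possible, use the recorded cell's own mean.
6. Budget sweeps as n = (s/E)², where s is the within-cell jitter and E is the standard error you can accept for mean onset. Start with your viral value of s, which leaves n unchanged.

Equal jitter rests on modest evidence, so a small difference is possible. Check that the pilot confidence interval excludes any increase large enough to matter for a 2 ms lead. If you see failures or wider scatter, test several light powers before adding sweeps, because the prediction may not hold near threshold.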